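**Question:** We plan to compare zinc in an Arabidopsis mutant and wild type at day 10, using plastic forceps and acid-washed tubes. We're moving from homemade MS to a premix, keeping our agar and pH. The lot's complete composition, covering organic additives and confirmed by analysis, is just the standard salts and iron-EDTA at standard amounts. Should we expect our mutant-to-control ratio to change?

**Best answer:** Stray zinc from handling is the usual fear, but your forceps and tubes deal with that.

Changing the source of a material is more interesting, because unlisted ingredients can pass for biology. An enzyme sold to remove fucose, for instance, can make fucose-free sugar chains seem to contain it, probably through a contaminating second enzyme.

That kind of error needs something extra in the bottle. With MS, the known extra is citrate, which can lower seedling iron and create zinc differences between genotypes. It is the reason for making baselines from individual salts and adding citrate separately.

Your lot's composition is fully accounted for, however, and includes no citrate. Expect the same ratio within normal scatter, and use the premix as planned.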